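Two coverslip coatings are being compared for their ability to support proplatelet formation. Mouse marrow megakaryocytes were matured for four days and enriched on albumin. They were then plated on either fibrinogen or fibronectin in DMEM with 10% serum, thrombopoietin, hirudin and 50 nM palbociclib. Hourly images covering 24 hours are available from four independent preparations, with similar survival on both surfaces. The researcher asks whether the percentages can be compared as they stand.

Start with N mature megakaryocytes. Let g be the fraction that stay in G1 long enough to extend proplatelets, and let q be the chance that such a cell does so. Since extension is rare in other phases, the expected number of producers is roughly P = N × g × q. The measured percentage, 100 × P / N, therefore approximates 100 × g × q.

Serum ordinarily promotes cycling and would lower g. This is the reason for moving cells into serum-free medium just after enrichment, which helps marrow cells even without hirudin.

Here, however, every well contains palbociclib. It inhibits CDK4/6 and already restrains exit from G1 despite the serum. No extra gain from starvation has been established, so the ordinary analysis stands.

Calculate 100 × P / N for each coating, subtract within each preparation, and report the mean of the four differences with its confidence interval. The conclusion applies to palbociclib-treated cells. Results on arrest and yield are inconsistent across laboratories, so check against vehicle before claiming that the drug itself raised production.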